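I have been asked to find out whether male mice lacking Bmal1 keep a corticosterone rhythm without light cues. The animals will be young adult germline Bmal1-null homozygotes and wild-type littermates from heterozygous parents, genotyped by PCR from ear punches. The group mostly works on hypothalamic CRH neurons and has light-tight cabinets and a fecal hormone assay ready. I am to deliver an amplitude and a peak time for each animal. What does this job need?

My first question is whether I can take the genotype as the knockout. I couldn't if I were deleting floxed Bmal1 with Crh-IRES-Cre. In those males, one Cre copy can leave BMAL1 in paraventricular CRH neurons, whereas two remove it and blunt the hormone rhythm in darkness. Results differ between labs, so with that cross I would stain my own one- and two-copy mice before trusting either.

These animals inherit the null allele from both parents. Every cell has it from the start, and no recombinase has to act. PCR therefore tells me which mice are knockouts. I have no Cre doses to compare and no use for Cre-only controls, so the ordinary design will do.

1. I will confirm the genotypes, testing for both the null and wild-type Bmal1 alleles so that no heterozygote ends up in either group.
2. I will habituate the nulls and their wild-type littermates to the collection cages for at least a week in a light cycle.
3. I will switch to constant darkness and wait 24 hours. The question concerns rhythms without light cues, so sampling has to avoid supplying any.
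4. I will collect feces every four hours for three days, treating both genotypes alike, and assay corticosterone.
5. I will find each mouse's daily amplitude and, where there is a discernible peak, its time. A flat group average could mean either flat individuals or individuals peaking at different hours, so I will look at the separate traces first.
6. I will compare amplitudes and the scatter of peak times between genotypes, with the mouse as the unit.

Any difference will describe loss of Bmal1 throughout the body, and I won't assign it to CRH neurons. That is enough for the question I was given. I will book the cabinets and run nulls against littermates, grouped by PCR.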